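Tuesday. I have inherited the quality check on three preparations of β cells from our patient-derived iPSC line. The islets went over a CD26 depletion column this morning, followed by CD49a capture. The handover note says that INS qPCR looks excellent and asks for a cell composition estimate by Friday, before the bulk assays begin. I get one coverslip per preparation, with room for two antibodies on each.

My instinct is C-peptide with SLC18A1, but where would the δ cells have gone? I cannot assume they washed through. They can stay with the CD49a+ cells, and that panel would leave them nameless. High INS tells me nothing about them either.

I will use C-peptide with somatostatin, seeding lightly to avoid false double-positives. Out of 500 DAPI+ cells per coverslip, the C-peptide-only share will be my β estimate and the somatostatin-only share my δ carryover. Reports disagree about this effect, so I need counts from our own line.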